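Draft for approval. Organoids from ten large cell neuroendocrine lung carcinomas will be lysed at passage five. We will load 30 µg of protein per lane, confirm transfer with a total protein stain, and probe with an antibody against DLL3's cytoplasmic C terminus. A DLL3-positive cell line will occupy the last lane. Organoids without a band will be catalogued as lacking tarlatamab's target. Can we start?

Comments. Uneven loading or transfer would be the first worry, but the total protein stain will expose either.

My concern is that absence is inferred from one signature, which can vanish when the thing sought merely changes form. Some peptide fibrils lack the standard X-ray peak for β-sheets while still containing sheets, possibly because they pack differently. Your band is such a signature. It depends on the tail, while tarlatamab needs the extracellular domain, so the catalogue could list too many organoids as target-free.

Altered tail splicing is the suspected reason why circulating tumor cells can stain negative in a cancer that responds to this drug. Organoids might behave similarly, and your control lane would not tell you. Add these steps before starting.

1. Reserve intact cells and RNA from the same passage.
2. Describe blank lanes as "cytoplasmic epitope not detected".
3. Stain those organoids' unpermeabilized cells for the extracellular domain.
4. Sequence the transcript's tail-encoding region, alongside the positive line, before assigning target status.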